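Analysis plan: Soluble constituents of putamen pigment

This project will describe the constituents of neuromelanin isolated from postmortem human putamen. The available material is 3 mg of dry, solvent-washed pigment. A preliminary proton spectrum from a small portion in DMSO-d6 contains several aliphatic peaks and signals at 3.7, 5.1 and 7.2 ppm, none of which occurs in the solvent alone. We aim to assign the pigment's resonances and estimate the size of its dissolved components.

Assignments will depend chiefly on persistence through successive extractions of one pellet, supported by diffusion. Roughly 50 µg dissolves per milligram, so minor compounds carried by the solid can be conspicuous in a first extract. A solvent blank cannot identify them.

1. We will stir about 1 mg very slowly in 0.7 mL of DMSO-d6 for 48 hours, without sonication. After centrifugation, we will transfer only clear liquid and retain the pellet.

2. Acquisition at 400 MHz will use WATERGATE water suppression and about 8,000 scans, adjusted to the signal-to-noise ratio at 5.1 ppm. Line broadening will be 1.5 Hz.

3. The same pellet will undergo three further extractions in fresh solvent, each measured identically. Dolichol resonances at 1.6, 2.0 and 5.1 ppm should persist. Peaks that vanish will be excluded from the pigment assignments. We expect these to include 7.2 ppm and the probable protein signals at 3.7, 4.6 and 5.5 ppm.

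4. Water-suppressed DOSY will begin with 32 gradient strengths, 2 ms gradients and a 200 ms diffusion time. Anything diffusing faster than the 5.1 ppm resonance will be suspect, with particular attention to 6.5, 8.2 and 8.5 ppm.

5. COSY and HSQC will test whether the 5.1 ppm proton correlates with protons at 2.0 ppm and carbon near 125 ppm. Signals at 0.85 and 1.2 ppm without dolichol correlations will be assigned to other, saturated chains.

6. Each diffusion coefficient D will give a radius, r = kT/(6πηD), and molar mass, M = (4/3)πr³ρN, assuming spheres. Here k is Boltzmann's constant, T is 298 K, η is 0.0022 Pa·s, ρ is an assumed 1,000 kg/m³, and N is Avogadro's number.

We will not infer melanin content, since the melanic part is effectively invisible, or treat persistence as proof of covalent attachment. The solubility estimate rests on one brain region, so our own signal strength will determine instrument time.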